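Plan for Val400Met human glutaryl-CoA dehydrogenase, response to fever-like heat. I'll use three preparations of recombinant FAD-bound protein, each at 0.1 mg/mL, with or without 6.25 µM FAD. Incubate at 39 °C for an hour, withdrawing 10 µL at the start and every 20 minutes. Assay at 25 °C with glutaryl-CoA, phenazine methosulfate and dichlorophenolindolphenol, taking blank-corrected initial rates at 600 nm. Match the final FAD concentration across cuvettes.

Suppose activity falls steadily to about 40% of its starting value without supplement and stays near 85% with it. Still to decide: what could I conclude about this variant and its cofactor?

Glutaryl-CoA dehydrogenase is a tetramer with one noncovalently bound FAD per subunit. Warming can release flavin, leaving a less stable protein, and free FAD favours the bound state. At 0.1 mg/mL there is roughly 2.3 µM subunit, so the supplement is nearly a threefold excess. Dye reduction at 25 °C reports the activity surviving incubation. With FAD matched across cuvettes, the difference must arise during the warm incubation.

Could an hour at this dilution and temperature also inactivate normal enzyme? Possibly, but both arms share the same protein, dilution and heat, so that cannot explain the gap between 40% and 85%. It would matter for a claim that the mutation causes the sensitivity, which would need wild type alongside.

I could conclude that Val400Met loses activity at a fever-like temperature under these conditions and that added FAD largely protects it, cutting the one-hour loss from about 60% to 15%. This fits cofactor binding stabilizing the active enzyme and gives a biochemical rationale for exploring riboflavin supplementation.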